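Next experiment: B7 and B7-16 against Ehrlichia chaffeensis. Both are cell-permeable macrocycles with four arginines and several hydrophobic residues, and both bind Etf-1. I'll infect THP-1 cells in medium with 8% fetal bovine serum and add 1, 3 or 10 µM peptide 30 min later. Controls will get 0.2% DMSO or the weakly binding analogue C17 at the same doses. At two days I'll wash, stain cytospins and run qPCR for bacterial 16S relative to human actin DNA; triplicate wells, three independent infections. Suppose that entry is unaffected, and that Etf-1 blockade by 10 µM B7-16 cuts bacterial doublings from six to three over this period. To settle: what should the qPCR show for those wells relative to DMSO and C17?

From the bacterium's position, the first half hour is spent attaching and beginning to enter. It then settles into a vacuole, converts to its replicating form and secretes Etf-1 into the host cytosol, where the peptide meets it. With entry unaffected, all wells begin with the same load. Six doublings multiply that load by 64 and three multiply it by 8. Any loss of peptide to serum binding or degradation is already included in those stated doublings, and the brief wash at harvest gives little time for recovery.

Some bacteria in the inoculum will be dead or will never establish an inclusion, yet their DNA can still amplify. This would add a similar background to every well and compress the difference. If residual DNA equalled the productive starting load, the comparison would be 9 to 65, or about sevenfold. Reducing it to fourfold would take roughly ten times that much surviving DNA, which is unlikely with a fresh, infectious preparation after two days of degradation and a wash.

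The host cell, meanwhile, spends two days with a cationic, hydrophobic peptide. If this slowed its division or killed it, the actin denominator could shift. THP-1 cells divide only about once in this period, so even complete arrest would alter the ratio by roughly twofold, and a much smaller effect is likely at 10 µM in serum. C17 controls for the shared chemistry, while the actin values and cytospins would reveal substantial cell loss.

The 10 µM B7-16 wells should therefore show about one-eighth of the DMSO 16S-to-actin ratio, a reduction of roughly 87% or a normalized delay of about three cycles. The difference from C17 should be about the same, or slightly smaller if its weak binding produces some inhibition. Cytospins should agree, showing smaller or fewer morulae.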